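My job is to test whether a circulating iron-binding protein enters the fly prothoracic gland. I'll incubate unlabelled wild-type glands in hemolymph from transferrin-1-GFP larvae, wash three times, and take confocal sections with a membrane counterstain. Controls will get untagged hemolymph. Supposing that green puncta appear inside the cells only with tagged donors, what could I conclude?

Autofluorescence wouldn't explain them, since it would appear in the controls too.

I'd be trusting a tag on a carrier, which can mislead when there is little label per load or the tag bars entry. Those are the suspected reasons why ferritin-GFP stays invisible in this gland, and why ferritin is better tested by rescue of iron-starved glands.

But fly transferrin has about one tag per iron atom, roughly a thousand times ferritin's ratio, and its GFP fusion is known to enter these glands visibly. Imaging suits this carrier, and my question is only about protein entry. I'll run it as planned, and read internal puncta as uptake of transferrin-GFP from hemolymph.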